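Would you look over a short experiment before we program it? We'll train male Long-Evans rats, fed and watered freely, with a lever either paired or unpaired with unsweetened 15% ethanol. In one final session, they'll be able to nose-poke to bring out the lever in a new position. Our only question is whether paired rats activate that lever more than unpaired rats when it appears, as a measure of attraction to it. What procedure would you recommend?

Your single session suits that question. Testing needs to run for about four days when the aim is to show that an ethanol cue reinforces a new response. That claim rests on favouring the active aperture, which in these rats can be undetectable at first and show up only on some later days, in sign-trackers. Your outcome is lever activation, and paired rats exceed unpaired rats on that from the very first test, even when they show no aperture preference.

At the end of training, note which animals are sign-trackers, meaning that they engage the lever, so that you can describe your sample. Remove the fluid port, mount the lever in that position, and place the two apertures beside it, one on each side. A brief introduction to the apertures on the preceding day is optional.

Withhold ethanol from both groups during the test. Have the first three active pokes each bring out the lever for 2.5 seconds, and use variable-ratio 2 thereafter. Record inactive pokes without any programmed outcome. Time the 30-minute session from the first active poke, and remove any rat that has made none by 60 minutes.

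Name lever activations as the primary outcome in advance, and make one paired-versus-unpaired comparison with an analysis suitable for counts. Report the presentations earned as well, because they determine each rat's opportunities to touch the lever. Activations per presentation make a useful supporting measure for rats that earn any.

Behaviour in these tasks varies between labs, so confirm the pattern in your animals by plotting individual counts with group means and confidence intervals. Word the conclusion in terms of attraction to the cue, since that is what activations measure. Run the one session as planned.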